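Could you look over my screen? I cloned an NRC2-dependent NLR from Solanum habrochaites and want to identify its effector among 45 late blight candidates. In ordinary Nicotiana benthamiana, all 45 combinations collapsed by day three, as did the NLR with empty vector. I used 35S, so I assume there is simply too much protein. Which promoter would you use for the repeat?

Test the helpers before recloning. Your sensor may be switching on N. benthamiana's NRCs without any effector, and that can persist under a weaker promoter.

Infiltrate it alone into wild-type and nrc2/3/4 leaves. If only wild type dies, continue in the knockout, since adding another helper to wild type would leave the cause in place.

Put both species' NRCs under 35S and test each in the knockout with and without your sensor, trying S. habrochaites NRC2 first. You need one that leaves both patches healthy but supports death with a known compatible sensor and effector. Even donor helpers can misfire, and evidence for this fix is limited, so trust your pilot.

Then combine sensor, that helper and one effector per knockout spot, starting at OD600 0.2, and score after three days. Include a no-effector mixture and the known pair plus helper. Hits should disappear when you substitute an unrelated sensor.

If your accessions tolerate infiltration, first shortlist effectors that kill only resistant ones. Finally, verify resistance by infecting stable transformants.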